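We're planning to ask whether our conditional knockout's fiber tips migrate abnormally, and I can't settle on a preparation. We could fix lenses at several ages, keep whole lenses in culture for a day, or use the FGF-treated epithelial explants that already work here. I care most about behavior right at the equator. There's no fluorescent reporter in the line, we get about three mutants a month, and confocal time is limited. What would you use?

I'd use fixed lenses. They preserve the equatorial geometry you care about, need no reporter, and can wait for confocal time. You'll be inferring migration from tip position and shape, but that is enough to establish a defect.

Start with one age, shortly after your Cre has depleted the protein and before any gross pathology. Collect three to five mutants with littermate controls, ideally Cre-positive, before adding ages.

Fix one lens per mouse in 4% paraformaldehyde for 30 to 60 minutes, permeabilize in 0.3% Triton, and stain overnight with phalloidin and Hoechst. Prop it on its side in an agarose well and take equatorial stacks at 0.5 µm steps or finer. Score tip orientation, basal packing and fulcrum shape blind, treating each mouse as one replicate. Save the other lens for sections to check sutures and confirm deletion.

The alternatives suit later questions:

- Whole lens culture is better for testing an inhibitor or rescue, though measuring speed would require live labeling and hours of imaging. For a day's culture of young adult lenses, start at about 1 ng/mL FGF2 and check the tips against freshly fixed lenses. FGF suppresses basal protrusions, so your explant dose could hide a defect.
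- Explants are better for asking whether mutant cells respond to FGF, but they lose the equatorial architecture.

Work out staining and mounting on wild types first, so no mutant is spent on practice.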